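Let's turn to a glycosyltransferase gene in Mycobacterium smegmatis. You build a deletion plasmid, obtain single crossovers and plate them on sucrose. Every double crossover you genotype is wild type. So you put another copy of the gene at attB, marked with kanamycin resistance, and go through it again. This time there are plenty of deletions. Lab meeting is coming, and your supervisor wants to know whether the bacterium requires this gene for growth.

Take the deleted strain and try to swap its attB copy for an empty vector. That is the experiment that asks whether the cell can grow without the gene.

Why haven't you asked that already? Think about what a mutant goes through to reach your plate. It has to form by recombination, keep up with its wild-type relatives, and get through sucrose selection. An extra copy can help it over those hurdles even if ordinary growth doesn't need it. We don't know how commonly this misleads people, but it can, and a small Fisher's P value tells you only that recovery differed.

Here is the bench work. Make sure the native locus really is deleted, so that the integrated copy stands alone. Get a vector for the same site with another marker, say hygromycin resistance. Transform it empty into one batch of cells, and put an equal amount, carrying your gene, into another. Select with hygromycin only, because kanamycin would force the cells to keep the very thing you want gone. Use the medium and temperature you care about, and wait for stragglers.

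Next, look for kanamycin-sensitive colonies. Those resistant to both drugs probably still have the gene. Use PCR and a Southern blot to establish that your candidate nulls have no intact copy anywhere, then compare verified swaps per microgram.

Are the yields similar? Then the gene is dispensable under those conditions, and you are holding the mutant. Grow it without antibiotic, find a clone that has shed the vector, measure its growth and complement any phenotype. Did only the gene-carrying vector get in? Now essentiality is well supported, and regulated depletion can strengthen the case. Very rare nulls call for sequencing, since they may carry suppressors. If neither vector swaps, the test is silent, and you need depletion.

And if lab meeting comes first, show your counts and say that they fit a growth requirement, which remains unproven until the second copy is removed or depleted.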